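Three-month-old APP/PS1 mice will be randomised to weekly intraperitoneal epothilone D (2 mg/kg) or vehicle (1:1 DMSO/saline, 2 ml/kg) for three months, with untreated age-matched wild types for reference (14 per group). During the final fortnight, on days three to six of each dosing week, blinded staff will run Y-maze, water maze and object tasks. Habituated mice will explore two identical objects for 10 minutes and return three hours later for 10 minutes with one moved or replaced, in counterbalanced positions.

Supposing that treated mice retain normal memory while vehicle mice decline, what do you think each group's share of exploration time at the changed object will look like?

The readout is time at the changed object divided by time at both. Mice favour novelty, so remembering the first session pushes this share above 50%. Without memory it should sit near 50%, with counterbalancing removing side preferences.

Drug or DMSO effects on movement could conceivably distort this. However, both transgenic groups receive the same modest DMSO dose, about 1 ml/kg weekly, and testing falls days after injection, when acute effects should have passed. Epothilone D persists in brain, but this is a low dose, and a general change in activity scales exploration of both objects without creating a preference. To matter, it would have to leave mice barely sampling the objects, which is unlikely and would be evident in total exploration times. An ineffective drug would therefore leave treated mice resembling vehicle mice.

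Under the stated supposition, treated mice and wild types should spend roughly 60–70% of exploration time at the changed object, while vehicle mice should spend roughly 50–55%, at or near chance. Preference in the two unimpaired groups will probably be somewhat stronger for a replaced object than for a moved one.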